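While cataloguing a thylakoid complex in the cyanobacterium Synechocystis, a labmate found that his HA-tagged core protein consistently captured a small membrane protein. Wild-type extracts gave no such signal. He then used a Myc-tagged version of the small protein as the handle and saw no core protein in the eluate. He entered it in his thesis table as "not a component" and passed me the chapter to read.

That entry is premature, because real components may precipitate their partners from one side only. He should run gently solubilized thylakoids on a native gel and blot both tags, including wild type to reveal any large band caused by the antibody itself. Reproducible co-migration, together with his existing pull-down, would justify calling it a component. If its band is absent, he should reduce the detergent in steps before retagging or downgrading it, since extraction can strip individual subunits. Results elsewhere are mixed, so he should check how his own complex responds.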